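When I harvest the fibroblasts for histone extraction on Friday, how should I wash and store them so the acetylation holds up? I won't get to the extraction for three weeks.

Wash them cold with sodium butyrate, snap-freeze them as drained pellets and store them at −80 °C. Acetylation will hold well for three weeks.

1. Prepare ice-cold PBS with 5 to 10 mM sodium butyrate and protease inhibitors. Add 5 to 10 mM nicotinamide if sirtuin targets such as H4K16ac matter, since butyrate doesn't inhibit sirtuins.
2. Remove the medium, put the dish on ice and rinse twice with this buffer.
3. Scrape the cells into the same buffer, which avoids a warm trypsin step. Aim for 2 to 5 million per tube, counting a spare dish if needed.
4. Spin at 300 to 500 × g for 5 minutes at 4 °C and remove all the liquid.
5. Freeze in liquid nitrogen or on dry ice, then transfer to −80 °C.

Work through a few dishes at a time so that each is frozen within about 15 to 20 minutes. Keep confluence and time since feeding similar, because both affect acetylation, and freeze duplicate pellets if you can.

On extraction day, add cold lysis buffer containing fresh inhibitors directly to the frozen pellet, as deacetylases resume work on thawing. Keep the inhibitors present until the nuclei are in acid.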